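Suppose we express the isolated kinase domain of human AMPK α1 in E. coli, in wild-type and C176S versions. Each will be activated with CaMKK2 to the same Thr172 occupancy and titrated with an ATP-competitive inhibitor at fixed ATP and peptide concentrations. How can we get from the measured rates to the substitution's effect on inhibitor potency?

The usual approach compares the curves directly, which can mislead with bacterial α1β1γ1 because wild-type carries β1-Ser108 phosphate and C176S has none detectable. Assuming the two forms contribute independently, the rate is v = f × vP + (1 − f) × vU, where f is the fraction phosphorylated at Ser108 and vP and vU are the phosphorylated and unphosphorylated rates. Unequal f can therefore mimic a mutational effect.

Isolated kinase domains have no β subunit, so that mixture never arises. Fit each curve as usual and report IC50(mutant)/IC50(wild-type).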